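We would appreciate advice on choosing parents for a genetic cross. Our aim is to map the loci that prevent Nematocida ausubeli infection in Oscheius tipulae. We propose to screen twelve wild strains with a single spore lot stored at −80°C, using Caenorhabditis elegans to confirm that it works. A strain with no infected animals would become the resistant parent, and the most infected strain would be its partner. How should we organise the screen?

Establish the resistant parent with fresh spores before investing in crosses. In this very host, a month at −80°C can leave spores unable to infect a barely susceptible strain, although essentially every C. elegans still becomes infected. You could spend months mapping a complete resistance that your parent does not have.

Never frozen spores are your best bet. Have L4s or young adults ready, and distribute one preparation within two hours of extraction. Use duplicate 6 cm plates per strain, each with 20 animals and 5 million spores in 100 µl of water.

Include the least susceptible strain known to support infection, as well as C. elegans and spore-free plates. A failed positive control means reviewing strain, dose and extraction. Score meronts and spores after 72 hours at 23°C, and check negatives again at 120 hours.

Even zero among 40 independent animals allows about 7.5% infection with that inoculum, at 95% confidence. Choose a parent that stays negative with fresh spores while the marginal control becomes infected, and keep those controls when scoring the progeny.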